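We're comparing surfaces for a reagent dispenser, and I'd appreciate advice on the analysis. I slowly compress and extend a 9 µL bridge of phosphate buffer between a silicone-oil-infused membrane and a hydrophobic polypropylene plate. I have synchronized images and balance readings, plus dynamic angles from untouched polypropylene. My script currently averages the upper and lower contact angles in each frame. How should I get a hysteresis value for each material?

Stop averaging, because the two ends probably do different jobs. The membrane keeps a lubricating film and should take up nearly all the sliding at a steady angle. Oil that crosses the bridge may only partly wet the plastic, leaving a ridge that holds its contact line. The plastic then responds by changing angle, potentially over about twice its dry range.

Plot each end's radius and angle against gap. If the plastic's radius hardly moves and its angle falls on extension and rises on compression without flattening, report the whole loop and its span, together with the stroke. Those extremes aren't advancing and receding plateaus, and the untouched plastic's values can't stand in for them.

Next, grow and shrink a sessile buffer drop on the plastic before and after oil reaches it. Widening indicates ridge pinning. Confirm transfer with dyed oil, and estimate the oil's own angle on the plastic.

These controls matter because the evidence comes from coated glass. If your polypropylene sustains a continuous oil film, it may behave differently.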